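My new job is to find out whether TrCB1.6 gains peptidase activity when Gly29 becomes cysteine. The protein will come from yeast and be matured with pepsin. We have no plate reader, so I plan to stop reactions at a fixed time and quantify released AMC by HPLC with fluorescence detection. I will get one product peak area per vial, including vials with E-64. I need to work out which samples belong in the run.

The vials that matter most hold the glycine parent, handled exactly like the mutant, with a pepsin-only mock beside them. I cannot use mutant plus E-64 as my blank. Restored TrCB1.6 retains something like a third of its activity at 100 µM inhibitor, whichever instrument measures the product, so waiting for that peak to vanish would mean missing the rescue.

The mutant is also unstable, so live reactions must not sit in the autosampler queue. I will quench them all at the same age.

For maturation I need 1 U of immobilized pepsin per 3.3 µg protein, at room temperature and pH 4, ended with 10 µM pepstatin A. Activity tops out within five minutes, so the time course that sets my exposure must start early. I will also let an aliquot stand, and if it weakens, try going directly from maturation into substrate as a first fix.

Each reaction gets 70 nM enzyme, 2 mM DTT and 25 µM Z-Phe-Arg-AMC for 30 minutes, in a buffer series centered on pH 6. Inhibition gets its own set of injections, using 30 nM enzyme after 15 minutes in 0.01 to 100 µM E-64. The vehicle vial waits those same 15 minutes, since decay would otherwise inflate the apparent inhibition.

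A last set will check the leftover peak for other protease classes. Mutant and parent, both still in E-64, will be preincubated with more iodoacetamide than DTT or, separately, with pooled serine, metallo and aspartic inhibitors. I must verify that the pool leaves an active cathepsin B working. If only iodoacetamide shrinks the peak further, that favors a resistant cysteine enzyme.

An active parent, inhibition by the pool, or no response to either treatment sends me back to purification. Failing those, a product peak from the mutant, with parent and mock at background, means I report restored activity.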